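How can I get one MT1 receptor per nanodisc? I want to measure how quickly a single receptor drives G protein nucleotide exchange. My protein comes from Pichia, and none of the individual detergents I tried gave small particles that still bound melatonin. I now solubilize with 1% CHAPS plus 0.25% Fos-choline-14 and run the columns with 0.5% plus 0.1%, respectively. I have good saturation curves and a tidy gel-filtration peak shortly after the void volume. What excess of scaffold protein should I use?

Fix the starting material first. A peak that early probably contains oligomers, and extra scaffold cannot be relied on to separate them. You could end up attributing a cluster's activity to one receptor.

The likely cause is your four- to fivefold surplus of CHAPS. It preserves binding at just 0.1%, well under its critical micelle concentration, because Fos-choline-14 forms the micelles. Do not let Fos-choline-14 drop below CHAPS by weight during purification.

Solubilize fresh membranes in **0.25% Fos-choline-14 with 0.1% CHAPS**, then run both columns in **0.1% of each**. Keep 50 mM HEPES at pH 7.4, 500 mM NaCl and 1 µM D600 present, with cholesteryl hemisuccinate at one tenth of the detergent weight. Collect the later, monomeric peak, verify its size by negative stain and repeat your binding curve. Only around a tenth of the protein may appear active, which matters when calculating rates per receptor.

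Now reconstitute with discs in severalfold excess over receptor. With agonist, expect exchange roughly ten times faster than with empty discs.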